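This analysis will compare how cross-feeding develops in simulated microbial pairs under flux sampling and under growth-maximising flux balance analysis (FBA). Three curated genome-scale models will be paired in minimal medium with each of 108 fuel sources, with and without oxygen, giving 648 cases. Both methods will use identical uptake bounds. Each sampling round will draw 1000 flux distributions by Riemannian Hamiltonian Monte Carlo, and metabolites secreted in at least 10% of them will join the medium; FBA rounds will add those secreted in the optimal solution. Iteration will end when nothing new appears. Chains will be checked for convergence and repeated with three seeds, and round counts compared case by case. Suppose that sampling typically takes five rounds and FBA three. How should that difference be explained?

The 10% cutoff applies only to sampling, so we must consider whether it could set the number of rounds. It would do so if many candidate metabolites were secreted in roughly a tenth of the samples, since a small change in the cutoff would then admit or delay them.

The geometry of sampling makes that unlikely. A metabolite that is not yet in the medium cannot be taken up from it, so its net exchange is either zero or outward. The sampler explores the interior of the feasible space, where a secretion that is possible is almost always positive, while a blocked secretion is always zero. Apart from trace fluxes near numerical tolerance, frequencies for new metabolites should therefore lie near 100% or 0%. Cutoffs of 5%, 10% or 50% would admit essentially the same compounds. Metabolites already in the medium can have intermediate frequencies, because they may be imported or exported, but they cannot trigger another round.

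We will therefore read five rounds against three as a consequence of the metabolic states each method considers. FBA returns a growth-maximising solution, which usually releases a few by-products and soon runs out of new ones. Sampling includes slower-growing states that release a much wider range of compounds. The extra rounds would mean that some of these enable further secretions, which enable others in turn, producing a longer chain of dependencies before the medium stabilises.

We will report the distribution of paired differences across the 648 cases, separated by oxygen status and model pair, with agreement among seeds showing reproducibility. For the metabolites first appearing in late rounds, we will trace which earlier additions enabled them. The conclusion will be that relaxing growth maximisation reveals longer chains of potential cross-feeding, with rounds counting steps of dependency rather than elapsed time in a culture.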